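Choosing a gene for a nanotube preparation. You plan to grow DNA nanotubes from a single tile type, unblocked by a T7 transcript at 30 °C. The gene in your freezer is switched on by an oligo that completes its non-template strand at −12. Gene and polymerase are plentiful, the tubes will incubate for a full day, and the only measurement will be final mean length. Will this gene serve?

Nick placement in these promoters changes how soon the tiles become available. At −12 and 30 °C, a non-template nick slows transcription, and RNA-triggered release takes about twice as long as with a template nick. That matters when you need a quick response or must time one tile type against another. Here there is one tile type, ample gene and enzyme, and a whole day before a single length measurement. The slower gene has time to catch up, and either design reaches a comparable mean length. Use the gene you have.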